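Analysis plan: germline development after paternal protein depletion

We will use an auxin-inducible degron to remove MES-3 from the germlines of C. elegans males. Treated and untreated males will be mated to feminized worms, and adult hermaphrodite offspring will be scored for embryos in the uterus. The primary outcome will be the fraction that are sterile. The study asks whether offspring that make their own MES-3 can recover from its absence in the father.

Fertility alone will not count as recovery. Homozygous mes-3(bn35) fathers sire mostly sterile hermaphrodites, even those with a functional copy, when mothers are mes-3/+; fem-2(ts). That outcome reportedly depends on both maternal mutations. Because it is not established for degron depletion, we will start with those mothers and include mutant fathers as a positive control.

The mes-3(bn35)/hT2-GFP; fem-2(b245ts) stock will be held at 15 °C. Mothers will be the feminized, GFP-positive daughters of L4 animals placed at 24 °C. Reference fathers, grown at 15 °C, will be first-generation GFP-negative homozygotes and their heterozygous brothers. All broods will develop at 15 °C, and paternal groups will be compared within offspring genotype.

A run will be interpretable if homozygous fathers give high sterility, around 90% in homozygotes and 75% in heterozygotes, while heterozygous fathers give mostly fertile broods. If that control works but degron broods are fertile, we will examine depletion and sperm H3K27me3 before considering compensation. If it fails, we will verify maternal genotype and temperatures and repeat the run.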